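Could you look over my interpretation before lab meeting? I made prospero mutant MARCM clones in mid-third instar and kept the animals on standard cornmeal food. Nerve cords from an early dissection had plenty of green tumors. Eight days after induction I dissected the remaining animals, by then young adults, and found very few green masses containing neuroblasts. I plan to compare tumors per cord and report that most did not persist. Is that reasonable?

Yes, go ahead. Vanishing GFP is misleading when animals are held as larvae for about a week, because late-induced mutant neuroblasts then become quiescent-like and often lose the label while staying Miranda-positive. Your animals went through metamorphosis, during which most late-induced tumors really are lost through differentiation.

Count the labelled tumors in each whole cord, using identical criteria at both ages and including cords with none. Treat each animal as one replicate, and report the decline with a confidence interval. You can describe it as a failure of most tumors to persist.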